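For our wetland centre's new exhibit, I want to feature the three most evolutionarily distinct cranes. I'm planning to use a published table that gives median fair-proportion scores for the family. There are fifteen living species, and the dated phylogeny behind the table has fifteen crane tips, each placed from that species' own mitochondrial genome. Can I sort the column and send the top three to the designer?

A distinctiveness score is a sum of shares of the branches leading to a species, so it can be calculated directly only for a species that is on the tree. Anything missing needs an imputed value, and those can run high or low according to the method. How they perform varies between labs' reports, which is why I would check them in the clade at hand. If one could decide a place in my exhibit, I'd want a recalculation on complete dated trees or some independent evidence.

Do I have any such values? Fifteen living cranes and fifteen tips leave nobody out. Every bird is positioned by its own DNA, and all share one dated phylogeny. That makes the scores comparable, with no filled-in group to separate. Rebuilding the tree would only repeat the work behind the table.

I'll sort the published medians from highest to lowest, note the source for the exhibit panel, and send the first three names to the designer.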